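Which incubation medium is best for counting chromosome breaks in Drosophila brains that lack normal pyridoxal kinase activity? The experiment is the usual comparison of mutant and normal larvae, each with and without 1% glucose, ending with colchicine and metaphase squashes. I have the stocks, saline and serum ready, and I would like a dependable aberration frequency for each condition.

**Best answer:** Use 0.7% NaCl containing 10% fetal bovine serum and 1.7 mM tyrosine for every condition, starting as soon as the brains go in. Get the tyrosine (0.31 mg/mL) into solution in warm saline, and add serum after cooling. Give the brains four hours in 2 mL at 25°C, with 10 µM colchicine during the closing hour and a half.

Plain medium falls short because the mutation and glucose together make roughly 40% of mitotic cells resistant to spindle loss. Thus a shared colchicine schedule arrests your controls better than your treated mutants. Tyrosine closes about half of that gap. Supplying the missing pyridoxal phosphate is tempting and also aids arrest, but it prevents breaks and would lower your answer.

Calculate aberrations per 100 metaphases in each brain, and assess remaining spindles by tubulin immunostaining of companion brains. Tyrosine has no detectable effect on breakage, so counts made without it are still usable. Support is limited and covers one allele, however, so verify this with some glucose-treated mutants in tyrosine-free saline and serum.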